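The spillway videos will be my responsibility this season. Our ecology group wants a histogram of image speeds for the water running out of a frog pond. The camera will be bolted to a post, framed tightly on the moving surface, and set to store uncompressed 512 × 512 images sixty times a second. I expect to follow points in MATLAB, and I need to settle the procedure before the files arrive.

That tight framing leaves me with water and no distinct object to follow. This is where Kanade-Lucas-Tomasi tracking, with its ordinary 31-pixel window and three pyramid levels, sends points jumping to wrong positions. My histogram would include speeds that never occurred. If I insisted on forward and backward tracking agreeing within 0.25 pixels, I would lose the majority of my tracks.

I need a 129 × 129 window paired with one level to make the jumps rarer. I also need a more generous error limit. Eight pixels will do, though I cannot call it optimal, and it only buys me more tracks, with no gain in accuracy.

I will place minimum-eigenvalue seeds on many frames and run each 32 frames in both time directions. Image speed will be the magnitude of v(t) = x(t+1) − x(t), and my rules for retaining tracks will go in the caption.

I am setting PointTracker's BlockSize to [129 129], NumPyramidLevels to 1 and MaxBidirectionalError to 8, and booking extra computer time for the slower run.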